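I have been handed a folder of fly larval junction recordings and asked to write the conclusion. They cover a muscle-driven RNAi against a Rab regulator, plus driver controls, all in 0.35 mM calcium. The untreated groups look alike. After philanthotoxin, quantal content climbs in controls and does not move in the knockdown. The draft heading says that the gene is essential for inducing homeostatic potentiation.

I can't support that heading yet. Even with a muscle-only knockdown and a normal baseline, compensation missing in low calcium can appear at physiological levels. I need both genotypes, with and without toxin, voltage-clamped at 1.5 mM with magnesium unchanged. I'll check whether toxin raises quantal content, which is mean evoked over mean miniature amplitude. Then I'll incubate at 0.35 mM, switch to 1.5 mM and record immediately. Full compensation would point to calcium-sensitive expression with induction intact. For now, I'll write that potentiation fails at 0.35 mM, with induction and physiological calcium untested.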